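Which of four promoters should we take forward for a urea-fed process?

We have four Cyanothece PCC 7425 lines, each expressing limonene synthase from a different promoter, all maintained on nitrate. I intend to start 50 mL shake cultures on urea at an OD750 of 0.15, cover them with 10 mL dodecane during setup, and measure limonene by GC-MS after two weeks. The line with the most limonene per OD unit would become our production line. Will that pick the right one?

Grow all four lines for 72 hours before adding the dodecane, and rank them by total limonene per culture volume. Dilute PCC 7425 cultures freshly moved to urea grow less and yield less when overlaid at inoculation, even though the same layer hardly affects growth on nitrate. Your plan would compare promoters in inhibited cultures, and dividing by OD could reward a line that barely grew.

1. Make nitrate-free BG-11 containing 3.78 mM sodium carbonate, supplemented with 9.52 mM sodium bicarbonate and 2.92 mM calcium chloride.
2. Wash each line twice in this medium. Start replicate 50 mL cultures at an OD750 of 0.15 with 1 mM urea and no solvent.
3. Shake at 30°C under 18.75 µmol photons/m²/s.
4. At 72 hours, record the OD750 and give every flask its 10 mL of dodecane. This is a serviceable interval, though not necessarily the best one.
5. Supply another 1 mM urea on days 4 and 8. Don't combine everything into one starting dose, because exceeding 2 mM at once cuts healthy growth short and lowers biomass.
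6. On day 14, multiply the limonene concentration in the dodecane by the overlay volume and divide by the 50 mL of culture. Report growth next to that figure.

The wait recovers only part of the loss, so budget for no more than about half of what nitrate would yield. A shortfall of that size is no reason to reject a promoter.

Match both starting density and handling across the lines. If the wait protects cells by letting the culture thicken, a lighter inoculum would handicap a line, and if it works through adjustment to urea, unequal time in the new medium would do so. With both held constant, take forward the line that consistently gives the most limonene per litre under the day 3 overlay.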